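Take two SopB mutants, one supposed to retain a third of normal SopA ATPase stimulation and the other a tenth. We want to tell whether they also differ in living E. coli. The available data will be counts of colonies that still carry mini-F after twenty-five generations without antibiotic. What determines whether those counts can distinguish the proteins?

With loss probability p per generation, retention is (1 − p)^25, approximately 1 − 25p for small p. At the native locus, poor stimulators leave p tiny, so both counts sit near 100% and sampling noise obscures their difference.

Resolution requires larger mutant rates. Expressing sopAB from another plasmid at about tenfold native levels multiplies those rates hundreds of times, while wild type remains stable.

Therefore add lac-driven sopAB on pSC101, without LacI, and follow a sopC-only, ccdB-inactive mini-F in glycerol minimal medium. Calculate p = 1 − retention^(1/25), taking natural stability from the native arrangement and the protein ranking from this one.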